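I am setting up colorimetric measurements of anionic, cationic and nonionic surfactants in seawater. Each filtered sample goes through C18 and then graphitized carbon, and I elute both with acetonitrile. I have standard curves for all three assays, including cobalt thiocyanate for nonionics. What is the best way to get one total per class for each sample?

Add the results at the end, and never mix the eluates. Your cartridges partly sort anionics onto C18 and cationics onto carbon. Mixing lets anionics conceal cationics, sometimes entirely, while cationics push nonionic readings upward. Dry each eluate, redissolve it in a measured volume of water, and perform all three assays on each, with cartridge blanks. For every class, multiply each concentration by its extract volume, sum the two amounts, and divide by the seawater volume. Some concealment can survive, so check that a cationic spike is recovered from both extracts.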